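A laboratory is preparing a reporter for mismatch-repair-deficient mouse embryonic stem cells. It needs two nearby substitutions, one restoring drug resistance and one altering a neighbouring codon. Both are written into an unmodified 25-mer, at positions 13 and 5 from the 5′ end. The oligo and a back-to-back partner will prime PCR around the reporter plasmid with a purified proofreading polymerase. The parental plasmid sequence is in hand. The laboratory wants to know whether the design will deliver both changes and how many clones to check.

The design can be used as it stands. An outer substitution is at risk when an oligo must itself anneal to a replicating chromosome inside a mammalian cell. There, an endonuclease appears to remove the first six to eight nucleotides, so a change at position 5 is usually lost while the central one survives. That situation calls for three phosphorothioate linkages immediately 3′ of the outer change.

Here the oligo is a PCR primer. It is extended in a tube, with no cellular endonuclease present, and its 5′ arm is copied into the opposite strand in later cycles. Both substitutions are in double-stranded DNA before any cell receives them. The repair status of the eventual host has no bearing on the primer's design.

Order ordinary desalted primers and amplify the plasmid. Digest the methylated parental template with DpnI, phosphorylate and ligate the product, and transform a standard cloning strain. Sequence three or four clones across both substitutions and the ligation junction, then verify the whole reporter in the clone you keep.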